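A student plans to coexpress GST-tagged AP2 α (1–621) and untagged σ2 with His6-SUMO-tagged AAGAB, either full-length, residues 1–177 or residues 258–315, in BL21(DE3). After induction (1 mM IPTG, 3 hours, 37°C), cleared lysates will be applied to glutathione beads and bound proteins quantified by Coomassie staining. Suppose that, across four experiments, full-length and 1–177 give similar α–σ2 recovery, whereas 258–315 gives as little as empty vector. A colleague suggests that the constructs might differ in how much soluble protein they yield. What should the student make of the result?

If the domain assignment proved wrong, the unseen step would be production of soluble AAGAB, because glutathione beads report only what accompanies GST-α. An absent fragment and an inactive fragment would both resemble empty vector.

That possibility cannot undo the positive result, since 1–177 evidently reaches a level sufficient to match full-length recovery. To explain the negative result, 258–315 would have to be scarce enough to give no detectable benefit. A 58-residue segment fused to highly soluble SUMO and strongly induced is unlikely to be that scarce, although proteolytic clipping is possible. Modest differences in yield would more likely give partial rescue. Running the cleared lysates on a gel, with an anti-His blot if needed, would confirm that the intact fusion is present.

The student should conclude that residues 1–177 are sufficient to promote recovery of soluble α–σ2 in bacteria, and that the C-terminal region is dispensable in this assay. Residues 258–315 most likely cannot do the job alone. The colleague's suggestion merits the quick lysate check but is unlikely to change that reading. The result does not establish equal activity per molecule, or exclude binding or another cellular role for the C-terminus.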